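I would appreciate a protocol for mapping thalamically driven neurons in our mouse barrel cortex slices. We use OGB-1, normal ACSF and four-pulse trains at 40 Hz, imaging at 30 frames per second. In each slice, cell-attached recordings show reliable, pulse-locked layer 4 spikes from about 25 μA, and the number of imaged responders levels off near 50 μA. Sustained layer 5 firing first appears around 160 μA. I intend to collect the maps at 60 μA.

Your plan to map at 60 μA in normal ACSF is sound. Modest stimulation becomes a problem when UP states, the sustained bursts of the recurrent network, start at lower currents than direct spikes do. Avoiding the bursts then sacrifices the direct responders, and one needs strong input with high-divalent ACSF. In your slices, pulse-locked spiking is established and recruitment has leveled off far below the burst threshold. Raising divalents would only risk hiding cells by making them harder to fire.

1. Place the imaging field where the early layer 4 field potential is largest.
2. Move the electrode to layer 5 and follow multiunit activity, filtered at 0.5–3 kHz, throughout the session.
3. Keep running your short intensity series in each new slice, since thresholds depend on electrode placement and surviving connections.
4. Deliver your usual train at 60 μA, allowing fluorescence to return to baseline between trials. Collect at least nine, replacing any that coincide with a spontaneous burst.
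5. Average the trials and mark cells with ΔF/F more than three baseline standard deviations above rest over roughly 130 ms.
6. Image a few cells during cell-attached recording to measure your sensitivity. You should catch nearly all cells that fire once per trial, but only about two thirds of those that fire on half the trials.
7. Patch a sample of the mapped cells. Spike latencies below 10 ms with jitter below 1 ms support monosynaptic drive, which the absence of bursts cannot establish alone.
8. Apply CNQX plus APV last, and exclude cells that still respond as probably antidromic.

Report the result as the population that spikes to this train at this current. Neurons receiving only subthreshold thalamic input will not appear.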